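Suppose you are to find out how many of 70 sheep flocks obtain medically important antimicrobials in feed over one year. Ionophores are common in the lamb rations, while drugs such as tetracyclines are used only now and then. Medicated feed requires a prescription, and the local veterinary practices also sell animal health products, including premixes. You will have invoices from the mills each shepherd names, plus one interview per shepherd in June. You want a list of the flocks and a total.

**1. If invoices and interviews name the same flocks, is the total confirmed?**

No. Both can leave out the same flocks. A premix bought directly from a veterinarian bypasses the mill, so it appears on no mill invoice. Interviews can miss these buyers too. Why they do is unknown, although a June conversation cannot cover an October purchase. The sources aren't independent either, since the shepherds tell you which mills to contact.

This undercount is known from dairy herds in Québec. Whether it occurs in sheep is an open question, so test it in these flocks.

**2. How should you build the list?**

Ask every practice serving each flock for its prescriptions and premix sales, including handwritten prescriptions and older ones that remain valid.

Trace each prescription to a mill delivery, a veterinary sale or no purchase. Call it unfilled only after looking at the practice's sales.

Then work backward from deliveries to prescriptions. You still need the invoices, because a medicated feed can arrive without a valid prescription for that flock.

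Count every flock with a purchase or reported use in any source, and list unfilled prescriptions separately. Remember that buying a drug doesn't prove it was fed.

Compare the sources for medically important drugs on their own. Pooled with the many ionophore users, a few missing tetracycline buyers would barely show, even if they made up much of the group you want to count.

**3. What should you report?**

That depends on the flock-by-flock comparison of veterinary records with your original list. If it reveals extra buyers, add them and keep collecting those records. If complete records reveal none, direct veterinary sales aren't biasing this year's total, and you can say so. If you cannot obtain the records, report the total as a minimum, however well the invoices and interviews agree.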